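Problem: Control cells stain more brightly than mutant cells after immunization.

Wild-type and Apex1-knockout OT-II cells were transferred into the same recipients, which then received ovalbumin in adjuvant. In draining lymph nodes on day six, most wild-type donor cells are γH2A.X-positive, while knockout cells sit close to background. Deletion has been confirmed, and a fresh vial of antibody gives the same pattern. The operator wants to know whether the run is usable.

The deleted enzyme is the one that cuts abasic sites, and uncut sites leave the backbone intact. Dim knockouts are therefore expected. Normal T cell expansion produces strong γH2A.X through replication and repair signaling, whereas Apex1-deficient cells incise less, cycle poorly and often die.

Keep the run, but do not score dim cells as undamaged. Around day five, assay sorted cells with an aldehyde-reactive probe and stain for cleaved caspase-3. Excess lesions and apoptosis indicate failed repair. Because reports from other laboratories are mixed, confirm the staining direction in each recipient.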